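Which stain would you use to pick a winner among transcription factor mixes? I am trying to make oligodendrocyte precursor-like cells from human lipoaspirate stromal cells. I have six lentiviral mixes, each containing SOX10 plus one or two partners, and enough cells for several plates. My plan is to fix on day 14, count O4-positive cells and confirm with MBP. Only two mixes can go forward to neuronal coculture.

**Best answer:** Try myelin-associated glycoprotein (MAG) plus morphology, and wait longer. In rat adipose stromal cells, Sox10 alone induces O4 and proliferation while the cells stay flat and unconverted. All your mixes contain SOX10, so incomplete ones could score well. MBP is a poor backup because, like MOG, CNPase and O1, it is detectable in untreated rat cells. MAG is absent from them and appears unusually early, although the first converted cells still take three to four weeks.

That evidence comes from one laboratory, so establish markers and timing for your human cells. Add vector-only and SOX10-only wells, and reject any marker that either expresses widely. Keep the transgenes on and fix plates at about four and six weeks, holding spares for later.

If MAG passes, set its threshold on vector-only wells and image whole wells. Count MAG-positive cells with a small soma and branched processes, divide by intact nuclei and multiply by 100. Choose the two mixes that most exceed SOX10 alone. Schwann cells also express MAG, so check myelin protein zero and periaxin.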